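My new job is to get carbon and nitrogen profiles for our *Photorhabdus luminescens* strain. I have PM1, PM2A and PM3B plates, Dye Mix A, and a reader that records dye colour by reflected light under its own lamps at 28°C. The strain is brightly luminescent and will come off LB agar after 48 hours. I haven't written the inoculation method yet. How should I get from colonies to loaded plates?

Everyone will ask about the glow, but it is far too faint to matter under the reader's lamps. The open decision with the widest reach is what to suspend the cells in, since that goes into every well. Any assay run in a medium that restrains the organism, or omits something it needs, ends up describing the medium's shortcomings as the organism's.

By default I'd reach for IF-0a. Yet that fluid is reported to inhibit *Photorhabdus* growth and respiration, and the few strains tested couldn't use inorganic nitrogen. I couldn't have reasoned my way to either fact, and the inhibition has no known explanation. Following the usual instructions would risk pale plates and a profile with real abilities missing.

So I'll prepare sterile M9 without ammonium: 12.5 mM Na₂HPO₄, 22 mM KH₂PO₄, 8.5 mM NaCl, 2 mM MgSO₄ and 0.1 mM CaCl₂, pH 6.8, plus 1× dye. One portion, for PM1 and PM2A, gets 0.05% Casamino Acids. The other, for PM3B, gets 20 mM mannose alone.

I'll check the Casamino Acids level by titrating it with and without mannose, keeping the lowest that gives strong colour with the sugar and little without. Then I'll swab colonies into the matching mix to 85% transmittance, dilute 0.12 mL to 12 mL in that same mix, and load 100 µL per well.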